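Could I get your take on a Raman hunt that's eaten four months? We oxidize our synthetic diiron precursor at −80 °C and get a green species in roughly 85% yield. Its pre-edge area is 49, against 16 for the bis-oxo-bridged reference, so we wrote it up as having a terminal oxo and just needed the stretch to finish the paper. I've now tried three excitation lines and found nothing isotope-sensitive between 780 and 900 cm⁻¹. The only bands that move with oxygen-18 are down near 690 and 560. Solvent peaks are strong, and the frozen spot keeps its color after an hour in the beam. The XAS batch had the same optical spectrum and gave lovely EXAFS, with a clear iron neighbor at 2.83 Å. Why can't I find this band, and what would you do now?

There is probably no terminal oxo. The 2.83 Å distance and 690 and 560 cm⁻¹ bands suggest an oxo-bridged core, likely doubly bridged. Your tripled pre-edge shows strong 3d/4p mixing, which short, unequal bridges or low coordination number could produce without a terminal oxo.

Bridge distortion that strong may be uncommon, so I'd pause the hunt and test that assignment:

- Refit your EXAFS with and without oxygen near 1.62 Å, allowing half an oxygen per iron, and try unequal bridge lengths. This is quickest, so start here.
- Run Raman with a statistical oxygen-16/18 mixture. An intermediate band below 690 supports two coupled oxygens, whereas a single oxo gives only the original pair.
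- Calculate pre-edges and isotope shifts for symmetric bridged, distorted bridged and terminal models, calibrated against your reference.
- Use Mössbauer to check oxidation states and site equivalence. Two equal doublets would fit a lopsided core without proving it, while one narrow doublet argues against it.

I'd only resume hunting, in deuterated solvent, if the 1.62 Å bond appears.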